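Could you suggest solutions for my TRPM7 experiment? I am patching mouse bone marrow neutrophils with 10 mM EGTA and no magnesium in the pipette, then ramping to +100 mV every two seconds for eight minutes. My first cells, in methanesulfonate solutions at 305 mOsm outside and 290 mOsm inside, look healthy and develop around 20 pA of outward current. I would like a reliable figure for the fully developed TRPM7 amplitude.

The standard recipe of substituted chloride and a mildly hypertonic bath can overestimate that amplitude. Washing out magnesium means dialyzing the cell, which also awakens LRRC8A-dependent anion current without swelling. Like TRPM7, it grows slowly and rectifies outwardly. Even gluconate carries it, so do not count on methanesulfonate.

Because you need EGTA inside, perforated patch is out for the main experiment, and you should use a blocker. Start with 100 µM NPPB from before break-in. Check its effect on TRPM7 before committing, ideally in perforated cells if you can evoke the current there.

Move both solutions to gluconate, with internal ionic strength (half the sum of each concentration times charge squared) close to 150 mM. For proton current, use 100 µM free zinc, checking its effect on TRPM7 too. Gluconate binds zinc and calcium, so add more of each.

How much anion current survives is not well quantified. At eight minutes, perfuse chloride with matched free divalents and correct for the junction potential. Any outward increase means your block needs improving.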